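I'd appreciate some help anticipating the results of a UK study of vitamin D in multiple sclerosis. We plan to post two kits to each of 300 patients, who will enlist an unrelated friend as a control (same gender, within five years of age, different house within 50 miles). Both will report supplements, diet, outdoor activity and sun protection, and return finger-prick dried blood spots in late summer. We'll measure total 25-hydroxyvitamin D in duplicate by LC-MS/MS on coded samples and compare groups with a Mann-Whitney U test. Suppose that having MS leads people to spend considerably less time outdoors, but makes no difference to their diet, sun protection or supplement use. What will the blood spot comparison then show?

Circulating 25-hydroxyvitamin D has a half-life of roughly two to three weeks, so it reflects vitamin D supply over the past month or two. During a UK summer, most of that supply comes from UVB acting on skin, unless someone takes substantial supplements. Late-summer blood spots therefore capture differences in time outdoors particularly well.

Letting patients choose their controls might seem to risk an age or sex imbalance. To change the result, however, many would have to ignore your matching rules in the same direction, and the imbalance would need to affect vitamin D about as much as a large loss of sunlight does. A few years of age or an occasional mismatched pair would have very little effect. Living within 50 miles also gives each pair similar available sunshine.

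The MS group should therefore have lower 25-hydroxyvitamin D than their friends. With diet, supplements and sun protection alike, nothing compensates for their reduced skin synthesis. The distributions will overlap considerably, but the Mann-Whitney test should detect the shift. As a rough guide, if the standard deviation is 25 to 30 nmol/L and 200 pairs return samples, you would have good power for a difference of about 8 nmol/L, which considerably less time outdoors could readily produce. The questionnaires should show the corresponding pattern, with less outdoor activity among patients and higher levels in those who go out more.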